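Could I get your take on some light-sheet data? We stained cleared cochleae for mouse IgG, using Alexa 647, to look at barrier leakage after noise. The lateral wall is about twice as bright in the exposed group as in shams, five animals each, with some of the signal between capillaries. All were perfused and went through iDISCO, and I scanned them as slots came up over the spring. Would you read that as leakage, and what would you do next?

It could be leakage, but I wouldn't call it that yet. After a week or two in DBE, the stria can develop nonspecific 647 fluorescence that grows with time and could mimic a leak. I'd check these in order:

1. Plot each animal's intensity against days in DBE, scan date and staining batch, since laser output and alignment also drift. If exposed ears waited longer, storage could explain the difference. Rescanning together or subtracting neighbouring background won't remove this local signal, so rely on scans from the first week in DBE. Measure blind, with the animal as your unit.

2. Look for retained blood. Plasma is rich in IgG, and noise can alter cochlear blood flow and therefore washout. Bright lumens and autofluorescent red cells point this way. Strial capillaries are packed tightly enough for their blur to look extravascular, so measure well away from vessels and confirm by confocal.

3. Check for background. Noise damage may increase autofluorescence. If an unstained channel also brightens with exposure, be suspicious, although a quiet 488 channel doesn't exclude the DBE artefact. Unstained exposed and sham ears and an irrelevant antibody with the same dye would test this properly. Storage timing may vary with strain, so image these controls fresh and again over the same delays.

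4. See where the signal sits. Analyse stria and spiral ligament separately, from base to apex. Diffuse signal within the stria fits either a barrier leak or DBE storage, whereas bright cell bodies suggest uptake by macrophages or damaged cells.

If the difference holds in promptly imaged ears, and lies outside well-flushed vessels, I'd report increased extravascular IgG, consistent with leakage. Otherwise repeat with identical settings and orientation, alternating groups and imaging within a week of clearing, or clear in ethyl cinnamate, where background stays stable for several weeks.

To demonstrate permeability directly, give a new cohort intravenous fluorescent albumin or lysine-fixable 70 kDa dextran. Let it circulate for a fixed 30 to 60 minutes, perfuse, and process both groups together. Use strial whole mounts or cryosections with a vessel marker such as CD31, since confocal separates lumen from tissue much better. Take plasma just before perfusion so that you can correct for variation in the injections.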